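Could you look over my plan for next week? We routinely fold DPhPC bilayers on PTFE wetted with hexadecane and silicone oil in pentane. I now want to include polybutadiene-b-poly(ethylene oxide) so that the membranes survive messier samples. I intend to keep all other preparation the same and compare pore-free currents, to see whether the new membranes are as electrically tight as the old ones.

Switch both groups to 4% v/v hexadecane in pentane, starting with hardware that carries no silicone residue. Both membrane types can seal on hexadecane, whereas your present mixture reportedly makes only the hybrid leak. Keeping it could bias the comparison despite identical handling. Once capacitance confirms a thin membrane, compare G = [I(V) − I(0)]/V, aiming below about 0.1 nS. This advice rests on a qualitative finding with a single copolymer, so test yours by also making several membranes of each type with the old mixture in another chamber.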